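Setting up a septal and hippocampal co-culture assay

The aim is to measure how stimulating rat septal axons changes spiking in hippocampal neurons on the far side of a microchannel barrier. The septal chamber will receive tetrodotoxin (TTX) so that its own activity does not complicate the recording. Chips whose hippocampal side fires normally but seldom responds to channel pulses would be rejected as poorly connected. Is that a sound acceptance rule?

The rule could discard well-connected chips. In dense embryonic mouse hippocampal cultures around three months old, upstream TTX leaves only about a tenth of downstream responses, with no change in spontaneous rate. Block of the stimulated axons is the probable cause, and counterflow does not prevent the loss.

The glutamate antagonists CPP and CNQX keep axons excitable and preserve downstream responses in younger hippocampal cultures. Septal neurons also signal through acetylcholine and GABA, however, so check both treatments in one co-culture.

1. Record responses at baseline and after a sham exchange, discarding 20 minutes after any handling.
2. Add 50 µM CPP plus CNQX to the septal side, keep the hippocampal fluid 2 mm higher, and stimulate again. Look closely for continued septal firing.
3. Add 1 µM TTX on top and repeat.
4. Compare both response counts and spikes 10–300 ms after each pulse across all stages.

Failure only after TTX favors the antagonists, provided they quiet the septal network. Failure under the antagonists points to leakage or a requirement for upstream bursts. Meanwhile, judge connectivity from the drug-free recordings.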